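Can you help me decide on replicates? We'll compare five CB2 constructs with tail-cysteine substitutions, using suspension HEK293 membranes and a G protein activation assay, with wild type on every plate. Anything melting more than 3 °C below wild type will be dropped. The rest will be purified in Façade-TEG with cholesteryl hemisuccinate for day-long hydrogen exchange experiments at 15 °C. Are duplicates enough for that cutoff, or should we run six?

Plate-to-plate drift would be the standard concern, but having wild type on each plate lets you correct for it. What troubles me is applying a cutoff to a stand-in for the final conditions. A substitution's penalty can grow or vanish when the material around a protein is replaced, and more replicates only sharpen the estimate for the material you tested.

With CB2, going from membrane to detergent can defeat your rule in both directions. A construct missing the palmitoylated helix 8 cysteine can clear the cutoff and then be highly unstable after purification. One missing a nearby cysteine can fail by several degrees, yet nearly match wild type in detergent. Six replicates would make you more confident in both mistakes, and you might interpret exchange in decaying receptor as native flexibility.

Spend that effort on small purifications of wild type and every functional construct, with no membrane cutoff. Match ligand and cholesteryl hemisuccinate in the final detergent, and allow about 20 ng of receptor per reaction. Begin with duplicate decay curves at 40–42 °C, adding independent preparations where the leaders are close. Reserve some protein for tandem mass spectrometry, without reduction or alkylation, to see which cysteine carries the 238.23 Da palmitate addition. Keep that residue, and check your preferred construct over a full day at 15 °C.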